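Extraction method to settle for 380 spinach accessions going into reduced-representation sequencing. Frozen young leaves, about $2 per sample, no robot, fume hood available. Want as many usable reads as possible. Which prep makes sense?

I'd use CTAB with a sorbitol prewash in racked tubes, which gives digestible DNA within your budget.

- Grind 50 mg of leaf frozen, and wash with 1 ml of cold sorbitol buffer to remove polysaccharides.
- Lyse in 500 µl of 2% CTAB with 1.4 M NaCl, 1% PVP and fresh 0.2% mercaptoethanol at 65 °C for 45 minutes.
- Extract with chloroform in the hood, precipitate with 0.7 volumes of isopropanol, and wash twice with 70% ethanol.
- Dissolve in low-EDTA TE with RNase A.

Test-digest a dozen before scaling up, and bead-clean any that cut poorly. Normalize by fluorescence, since uneven input is a major cause of uneven read counts. If you lack a plate centrifuge, SDS lysis with homemade magnetic beads is easier to scale. Column kits are convenient but usually exceed $2.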